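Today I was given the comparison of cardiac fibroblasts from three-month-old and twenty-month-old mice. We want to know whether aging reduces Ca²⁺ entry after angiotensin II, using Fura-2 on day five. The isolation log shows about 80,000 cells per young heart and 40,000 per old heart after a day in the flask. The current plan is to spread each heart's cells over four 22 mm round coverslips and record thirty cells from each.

Each coverslip has an area of about 380 mm², so young cells would start near 50 per mm² and old cells near 25. Both fall far short of the roughly 300 that helps preserve the responses. By imaging day, I could have two myofibroblast-like cultures with feeble release and no entry to compare. Any difference would also confound age with density.

Instead, I will bring both suspensions to 1,000 cells/µL and give every dry coverslip one unspread 10 µL drop. At 5 mm across, that makes about 500 cells/mm², and an old heart still supplies four coverslips. Medium goes on gently after one to two hours of humidified attachment. By day four I will swap serum for 0.01% bovine serum albumin, and a full day later I will record well inside each island.

Old cells may attach or divide differently, so I still need matching nuclear counts. Because 300 is a provisional figure, I will also stain spare coverslips for α-smooth muscle actin and establish that young controls show entry before interpreting any age effect.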